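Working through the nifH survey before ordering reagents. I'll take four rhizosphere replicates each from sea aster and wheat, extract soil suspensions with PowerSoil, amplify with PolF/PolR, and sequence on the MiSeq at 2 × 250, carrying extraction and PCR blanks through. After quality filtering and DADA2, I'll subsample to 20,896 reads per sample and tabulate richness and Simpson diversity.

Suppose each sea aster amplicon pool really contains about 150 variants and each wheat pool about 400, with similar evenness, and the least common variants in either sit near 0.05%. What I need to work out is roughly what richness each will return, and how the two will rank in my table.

The obvious expectation is about 150 variants for sea aster and about 400 for wheat, with wheat ranked higher.

Insufficient depth could undo that. If subsampling dropped the rare variants, the richer wheat pools would lose more and the gap would shrink. However, a variant at 0.05% should receive 20,896 × 0.0005, or about 10 reads. The Poisson chance of drawing none is roughly 3 in 100,000, so even if all 400 were that rare, I would expect to miss only about 0.01 variants per sample. Depth would start to matter for variants around 0.01% or below, and these pools have none. DADA2 may absorb a few rare sequences into abundant close relatives, but that is far too little to close a gap of 250.

Simpson diversity depends mostly on the common variants, so it is even less sensitive to depth. With similar evenness, wheat will also rank higher on 1 − D or inverse Simpson.

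The depth is ample, and the expectation holds: close to 150 for sea aster and 400 for wheat, which is about 2.7 times richer.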